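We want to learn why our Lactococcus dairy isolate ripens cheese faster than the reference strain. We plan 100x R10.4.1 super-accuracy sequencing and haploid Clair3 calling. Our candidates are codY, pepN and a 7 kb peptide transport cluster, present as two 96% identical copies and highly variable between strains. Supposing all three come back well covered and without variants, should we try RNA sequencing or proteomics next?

Before choosing, notice that one candidate gives its reads two plausible places to go, and may match neither closely. Whenever fragments are assigned by best resemblance, enough real differences can make the wrong home score as well as the right one. The strays then dilute the evidence where they land, and software that expects a single answer may give none.

Your transport clusters could exchange reads in this way. A true SNP in one would be mixed with reference bases from the other, and Clair3 could pass over it. Coverage need not change, since each copy can gain what it loses. You would judge the cluster unchanged, and go hunting through expression data for a difference already in your reads.

No calls at normal depth do not establish identity in a long, variant-dense repeat, so reanalysis comes next. Inspect base counts along both copies for mixtures well above the noise in codY and pepN, especially where one allele matches the other copy. Call again with Medaka, using the model that matches your basecaller. It can recover such SNPs where most callers fail, though the evidence is thin. Then build each copy's consensus from reads extending well into its unique flanks, which should clear the mixtures. Cross the cluster off only if both consensuses match the reference.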